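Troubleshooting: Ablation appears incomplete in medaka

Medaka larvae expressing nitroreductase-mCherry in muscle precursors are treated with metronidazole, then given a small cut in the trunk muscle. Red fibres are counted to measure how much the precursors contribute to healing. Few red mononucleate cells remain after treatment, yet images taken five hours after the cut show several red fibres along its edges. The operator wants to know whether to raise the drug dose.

**Likely cause:** These are probably existing fibres that were injured and took up mCherry released by the killed cells. They need never have fused with a labelled precursor, so they do not justify a higher dose. Same-day images alone cannot exclude earlier labelling.

**Check:** Image the same muscle in 3D before cutting, a few hours afterwards, and daily for about three days at fixed settings. Include treated and vehicle larvae, each with cut and uncut regions. Uptake should appear only where ablation and injury coincide, and should then fade.

**Remedy:** Exclude fibres that were already red and those with early, transient label, and report their numbers. Count only lasting new label that arrives when vehicle larvae show repair. Judge the dose from counts of intact mononucleate precursors against vehicle controls, omitting fast-moving phagocytes full of debris. Use an independent reporter to find cells that the transgene missed.

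**Limits:** Uptake is inferred from zebrafish larvae and has not been shown directly. Confirm both the pattern and its timing in medaka.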